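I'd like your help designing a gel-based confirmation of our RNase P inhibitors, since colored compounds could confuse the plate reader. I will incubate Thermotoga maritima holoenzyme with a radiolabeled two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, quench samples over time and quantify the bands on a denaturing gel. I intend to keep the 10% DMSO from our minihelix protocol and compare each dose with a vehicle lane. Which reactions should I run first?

Start with solvent controls. A gel avoids optical interference, but DMSO acts on the reaction before you load it. The high-Mg²⁺, high-salt minihelix assay stands up to 30%, while those who run your mimic conditions find that they can use only about 2%. A vehicle lane alone cannot reveal that loss.

Run three inhibitor-free time courses, each in triplicate: one without solvent, one with 10% DMSO and one with 10% PEG 200. Include uncleaved and fully cleaved markers in each mixture. Calculate product / (product + remaining substrate) for every lane and fit the early slope. You need a clear product band without solvent, and that reaction's rate is your benchmark.

Stay with DMSO if it meets the benchmark. If it falls short consistently, turn to PEG 200. It has a record of use for dose curves with the mimic, though no direct comparison of rates backs it, so require that it preserve your rate and dissolve your compounds. If it doesn't, use stronger stocks and titrate DMSO down. If it does, run the dose series in 10% PEG 200, with a solvent-free reaction on every gel.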